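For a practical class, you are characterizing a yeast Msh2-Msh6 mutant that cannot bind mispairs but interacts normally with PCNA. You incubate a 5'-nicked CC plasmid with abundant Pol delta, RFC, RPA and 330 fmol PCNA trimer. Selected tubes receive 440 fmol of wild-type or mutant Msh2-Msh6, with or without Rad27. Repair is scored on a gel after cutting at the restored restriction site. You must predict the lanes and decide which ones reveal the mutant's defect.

Question 1. What happens to yield as wild-type Msh2-Msh6 and then Rad27 are included?

It falls almost to zero and then recovers. Pol delta alone restores the site by strand displacement, leaving a flap that slows one fragment. The molar ratio of Msh2-Msh6 to PCNA trimer is 440/330, about 1.3, which nearly abolishes displacement. Including Rad27 gives mature product with two normal fragments.

Question 2. Without Rad27, will the mutant lane resemble the polymerase-only lane?

No, it should be nearly blank too. Suppression depends on PCNA interaction and does not require mispair binding, so it cannot certify recognition. Confirm the cause by raising PCNA above Msh2-Msh6, which should restore product. The exact ratio needed should be checked with your own reagents.

Question 3. Which comparison reveals the defect?

For each protein, subtract its yield without Rad27 from its yield with Rad27, scoring mature product separately from total cutting. Wild type should show a clear gain and the mutant little. Subtracting the polymerase-only lane would understate wild-type repair, because that background does not persist once Msh2-Msh6 is present.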